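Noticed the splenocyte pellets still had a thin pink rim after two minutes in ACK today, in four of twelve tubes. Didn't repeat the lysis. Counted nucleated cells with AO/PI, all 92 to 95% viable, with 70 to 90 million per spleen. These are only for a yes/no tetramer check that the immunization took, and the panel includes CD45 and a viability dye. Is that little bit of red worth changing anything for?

No, carry on with the stain. A thin pink rim after ACK is common, and your yields and viability are healthy. Mature red cells have no nucleus, so they won't have inflated the AO/PI counts, and your CD45 gate will exclude them. Another round of lysis would only cost you some lymphocytes.

Gate on live CD45-positive singlets as usual, and set the stopping count on your T cell gate rather than total events, so the pinker tubes give you just as many cells to judge the tetramer by.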